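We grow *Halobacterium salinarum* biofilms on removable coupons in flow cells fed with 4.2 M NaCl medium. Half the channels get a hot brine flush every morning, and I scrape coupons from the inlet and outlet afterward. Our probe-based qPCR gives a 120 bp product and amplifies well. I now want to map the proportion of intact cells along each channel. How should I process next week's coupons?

Turn the cells into spheroplasts before adding a viability dye, and pair that with a target of about 580 bp. Propidium monoazide (PMA) blocks amplification from leaky cells, but salt weakens it and the S-layer seems to restrict entry. The combination should delay dead-cell signal by more than 10 cycles. Skipping EDTA leaves around six, and a target as short as yours around three.

Gently suspend pelleted scrapings in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. With that sugar present, live cells withstand the lower salt and keep their signal. Add EDTA to 20 mM, the biofilm dose. After 10 minutes, unflushed cells should be round; add more if rods remain.

Divide the suspension and bring one portion to 100 µM PMA. Keep both dark for 10 minutes, then shake on ice under 470 nm LEDs for 40 minutes. Lyse 5 µl in 45 µl water and amplify.

Map 2^−(sample shift − live shift), where each shift is the Ct increase caused by PMA. Support comes from a single strain, so check that live material barely shifts, killed biofilm shifts at least 10 cycles, and flushed survivors tolerate spheroplasting.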